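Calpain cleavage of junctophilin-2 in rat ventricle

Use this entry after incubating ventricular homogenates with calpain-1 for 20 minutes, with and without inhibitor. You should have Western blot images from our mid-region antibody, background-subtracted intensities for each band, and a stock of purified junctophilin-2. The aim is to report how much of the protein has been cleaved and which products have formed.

1. Coomassie-stain and blot matching digests of purified protein, because fragments sharing an entire epitope can still blot very unequally. The evidence is only qualitative, so measure the difference yourself.

2. Identify bands by mass spectrometry, since migration misleads. Within linear ranges, calculate each response as r = blot intensity × sequence mass/stain intensity.

3. Convert experimental intensities I to 100 × (I/r)/Σ(I/r), which approximates molar percentages of the tracked forms.

4. Spike digest into denatured homogenate to verify responses and detection limits, because a missing band is otherwise inconclusive.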